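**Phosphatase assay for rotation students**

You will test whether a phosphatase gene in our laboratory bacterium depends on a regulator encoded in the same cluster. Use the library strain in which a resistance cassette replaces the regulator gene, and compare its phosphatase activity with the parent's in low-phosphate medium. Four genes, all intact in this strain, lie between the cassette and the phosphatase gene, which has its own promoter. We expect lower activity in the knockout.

A regulator knockout misleads when its deletion runs into the target or the target's control region. Here the deletion ends four intact genes short of a separately promoted target, so the standard comparison is valid.

1. Grow at least three independent cultures each of the knockout, the parent and an unrelated knockout with the same cassette. The last controls for the marker.
2. Include a phosphatase knockout to show how much signal comes from other enzymes.
3. Shift all cultures to low-phosphate medium at matched density and harvest after equal times, because growth state affects expression.
4. Measure initial rates, subtract the reagent blank and divide by cell density, so that poor growth is not mistaken for low activity.
5. Express each result relative to the parent, with a confidence interval, to show the size of the effect.
6. Supply the regulator on a plasmid, beside an empty-vector control. This should reverse a defect caused by its absence.

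Use the library strain without rebuilding it, and report a rescued drop that the cassette control does not share as dependence on the regulator.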